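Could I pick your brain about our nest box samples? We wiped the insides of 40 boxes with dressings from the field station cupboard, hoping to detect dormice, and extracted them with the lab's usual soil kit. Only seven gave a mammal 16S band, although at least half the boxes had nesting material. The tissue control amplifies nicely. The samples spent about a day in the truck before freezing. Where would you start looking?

I'd start with the packaging of those dressings. Plain gauze is fine, but first aid dressings may contain iodine, chlorhexidine, silver, paraffin or alginate, which can damage DNA, reduce recovery or inhibit PCR. Your tissue control wouldn't reveal any of that. These are the possibilities, in the order I'd check them:

1. The dressing interfered. Even an untreated pad can soak up most of the lysis buffer. Check whether the seven positives shared a dressing type. For any remaining material, use a small, dirty piece with enough buffer to leave free liquid, then spin the liquid out of the fabric.

2. Nest debris is inhibiting the PCR. Try extracts at 1:5 and 1:10, with BSA at about 0.4 µg/µL.

3. There was little mammal DNA, or the kit lost it. Nests may be old or built by birds, and bead-beating soil kits can recover trace vertebrate DNA poorly, even from plain gauze. DNeasy Blood & Tissue without bead beating may do better, but dirty wipes could need the soil kit's inhibitor removal, so try both on a few leftover or fresh wipes. Compare the positives with your nest records, run triplicates at about 40 cycles, and elute future extracts in 50 µL.

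4. The DNA degraded in the truck. This matters most if the wipes were warm and damp, and only resampling will fix it.

Two small tests should narrow it down. First, add dilute tissue DNA to several failed extracts and to water. If only the water reaction amplifies, you have inhibition. Second, put equal small amounts of that DNA on an unused dressing and directly into lysis buffer, then extract both alongside an unspiked dressing. A weaker result from the spiked dressing implicates the material. If both are much weaker than the same DNA simply diluted to the elution volume, suspect the kit. If both tests pass, scarce or degraded DNA is likeliest, and a short dormouse-specific qPCR is your best chance with these extracts.

If you resample, use plain sterile swabs moistened with sterile water, change gloves between boxes, include field blanks, and put swabs straight into ethanol or Longmire's buffer. Collect droppings too, where your permit allows, as they often work better. Do sequence the seven positives, since wood mice and people also give mammal 16S bands.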